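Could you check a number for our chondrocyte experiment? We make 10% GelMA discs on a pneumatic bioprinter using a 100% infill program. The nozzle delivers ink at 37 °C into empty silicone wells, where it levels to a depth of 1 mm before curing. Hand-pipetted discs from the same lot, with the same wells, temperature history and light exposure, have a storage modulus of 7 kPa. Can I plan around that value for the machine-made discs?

Yes, use 7 kPa. The time to distrust a cast value is when GelMA is printed into a support bath of gelatin microparticles. Those particles probably become mixed into the ink and later melt away, and the gel can be more than ten times softer as a result.

Your ink enters empty wells as a liquid and levels before it is cured. The printer is acting as an automatic pipette, so your discs are effectively castings and need no softening factor.

For routine confirmation, I would do the following.

1. Keep the interval between filling and curing the same as for the pipetted discs, and shield the cartridge from light.
2. Discard any discs that contain bubbles or are underfilled.
3. Soak discs from a few separate runs in your culture medium alongside pipetted controls, then measure both at 37 °C with the same strain and frequency.

Report the mean and spread for the discs you actually use. If the groups disagree, look first at ink temperature, thickness and lamp position.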